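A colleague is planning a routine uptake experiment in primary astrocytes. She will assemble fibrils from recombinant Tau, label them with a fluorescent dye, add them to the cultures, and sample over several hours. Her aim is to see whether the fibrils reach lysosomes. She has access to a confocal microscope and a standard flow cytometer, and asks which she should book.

The label here is a small dye on fibrils, which is a workable way to follow uptake into astrocytes. Had she fused a bulky enzyme such as APEX2 to the N-terminus of Tau monomer, the loss of binding that can occur on neuroblastoma cells would argue for a C-terminal fusion and a binding check. Her experiment involves no fusion, so the labeling can stand.

Standard cytometry measures fluorescence per cell without locating it. She should book the confocal and collect optical sections with a lysosomal marker.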